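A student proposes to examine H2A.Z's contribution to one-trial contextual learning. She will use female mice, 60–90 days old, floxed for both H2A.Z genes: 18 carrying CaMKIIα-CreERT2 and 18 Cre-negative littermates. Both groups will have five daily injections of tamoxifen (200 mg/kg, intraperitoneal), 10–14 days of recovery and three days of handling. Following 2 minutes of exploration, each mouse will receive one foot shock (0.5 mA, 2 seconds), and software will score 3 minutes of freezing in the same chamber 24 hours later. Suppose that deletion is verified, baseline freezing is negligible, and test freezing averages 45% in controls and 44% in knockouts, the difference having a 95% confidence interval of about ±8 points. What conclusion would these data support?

Tamoxifen acts on estrogen receptors, and estrogen signalling influences fear memory, so its use in females deserves a moment's thought. Here both groups receive the same course, and any general shift in freezing is shared. To conceal a deletion effect, the drug would have to push freezing to a floor or ceiling, or selectively cancel the genotype difference. Controls freeze at 45%, leaving ample room in either direction. Training also comes about two weeks after the last injection, when most of the drug will have cleared, and nothing here suggests selective cancellation. Tamoxifen-treated Cre-negative littermates are therefore an appropriate comparison.

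Both groups learned, as shown by the rise from negligible baseline freezing. The knockout-minus-control difference is −1 percentage point, with a confidence interval of roughly −9 to +7, which excludes a large impairment or enhancement while allowing a small one. The data support the conclusion that deleting H2A.Z from CaMKIIα-expressing neurons in adult females has little or no effect on 24-hour contextual fear memory after this single-shock training.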